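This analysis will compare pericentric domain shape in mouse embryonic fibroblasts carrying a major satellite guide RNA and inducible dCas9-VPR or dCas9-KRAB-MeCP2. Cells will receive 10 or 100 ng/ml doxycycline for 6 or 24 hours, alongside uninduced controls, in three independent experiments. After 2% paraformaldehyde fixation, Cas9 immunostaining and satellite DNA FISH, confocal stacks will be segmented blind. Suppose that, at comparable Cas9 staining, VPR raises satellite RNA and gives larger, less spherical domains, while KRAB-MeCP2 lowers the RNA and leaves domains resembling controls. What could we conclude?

Your shape measurement starts with satellite DNA, which has to survive fixation and denaturation, bind probe and then pass a segmentation threshold. Denaturation can swell lightly fixed chromatin, and faint extensions can be lost at thresholding. However, all groups share that processing, and chromocentres are large structures that normally survive it. Losing faint material would tend to understate decompaction, so this is unlikely to create your VPR result.

At hybridization, the probe could also bind retained satellite RNA, adding an irregular halo specifically in VPR cells. To shift the boundary, that RNA would have to survive staining and hot denaturation and supply an appreciable fraction of the signal from roughly a million genomic repeats per nucleus. Some contribution is possible, but DNA is likely to dominate. Include RNase before hybridization if your DNA FISH protocol does not already, and check that DAPI-dense domains change too.

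The last concern is what causes the change. Comparable Cas9 staining, provided it is concentrated at the domains in both lines, argues against dCas9 binding or doxycycline alone. But VPR recruits coactivators, promotes acetylation and drives polymerase through the repeats as well as raising RNA. Strong activation domains can unfold chromatin without the transcript being responsible, so those activities could account for the whole effect.

You could conclude that recruiting VPR to major satellites raises their RNA and makes pericentric domains larger and less spherical, consistent with decompaction. KRAB-MeCP2 is active, since the RNA falls, but does not detectably reshape these already compact domains at the doses and times tested. You could not conclude that the RNA itself drives the change, or that it is unnecessary for normal structure, since some may remain. Depleting satellite RNA with antisense oligonucleotides during VPR induction would help test its role.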